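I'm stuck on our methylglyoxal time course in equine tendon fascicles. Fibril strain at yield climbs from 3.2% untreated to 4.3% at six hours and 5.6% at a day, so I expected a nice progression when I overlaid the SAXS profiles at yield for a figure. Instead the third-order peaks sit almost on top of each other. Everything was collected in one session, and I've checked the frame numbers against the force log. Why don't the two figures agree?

Most likely the groups start from different D-periods. Strong methylglyoxal treatment can shorten D at preload by 1 to 2 nm, comparable to a native fibril's whole extension to yield. Peak position gives absolute spacing, whereas fibril strain is relative to each specimen's starting value, so both figures could be right. If all yield at about 69.1 nm, your strains imply starting spacings of roughly 67.0, 66.3 and 65.4 nm.

Overlay the preload profiles and tabulate the reference D actually used for each specimen, since the shift may differ with your tissue and dose. If the starting peaks move to higher q with treatment, the fibrils begin shorter and yield at a common spacing. Check that preload, buffer and time out of solution matched, because drying also shortens D. Time-matched buffer controls measured fully immersed would settle that.

If the starting peaks also coincide, recalculate one specimen per group by hand, looking for a wrong reference cell or tissue strain substituted for fibril strain. Check the overlay too. With a common starting D, the extreme third-order peaks should differ by only about 0.006 inverse nanometres, which a wide axis can hide, and plotting with peaks aligned would remove it entirely.

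If the baseline shift holds up, the extra strain mostly recovers the initial shortening. Show preload and yield profiles together and compare absolute D at both points, with confidence intervals and with strain secondary. Plot fibril stress against D and compare stiffness as the maximum slope of the smoothed curve, in MPa/nm.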